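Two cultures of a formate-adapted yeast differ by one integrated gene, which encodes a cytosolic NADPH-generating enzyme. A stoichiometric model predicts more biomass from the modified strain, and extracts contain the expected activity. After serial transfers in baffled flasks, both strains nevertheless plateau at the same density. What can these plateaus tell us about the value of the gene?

Let the parent's biomass be P. The enzyme multiplies it by a benefit B, but may also raise reactive oxygen species (ROS), especially while formate hinders respiration, leaving a fraction D. The observed strain ratio is then BD. A useless enzyme gives one, but so does a doubling that damage halves.

To separate these cases, give both strains an antioxidant, such as 10 mg/L butylated hydroxytoluene. Suppose it provides general relief G and changes D to D′.

| Condition | Parent | Modified |
|---|---|---|
| Solvent | P | PBD |
| Antioxidant | PG | PGBD′ |

Dividing the treated strain ratio by the untreated one gives:

I = BD′ / BD = D′ / D.

General relief cancels, so I > 1 indicates relief specific to the construct. A merely harmful enzyme could also produce that, so additionally require BD′ > 1: the treated modified strain must surpass the treated parent.

Because the effects multiply, estimate the confidence interval from log biomass, using at least three independent clones.

Support for this model is narrow, and laboratories disagree about how NADPH affects ROS. Test it by measuring whether ROS rises with your gene and falls with treatment.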